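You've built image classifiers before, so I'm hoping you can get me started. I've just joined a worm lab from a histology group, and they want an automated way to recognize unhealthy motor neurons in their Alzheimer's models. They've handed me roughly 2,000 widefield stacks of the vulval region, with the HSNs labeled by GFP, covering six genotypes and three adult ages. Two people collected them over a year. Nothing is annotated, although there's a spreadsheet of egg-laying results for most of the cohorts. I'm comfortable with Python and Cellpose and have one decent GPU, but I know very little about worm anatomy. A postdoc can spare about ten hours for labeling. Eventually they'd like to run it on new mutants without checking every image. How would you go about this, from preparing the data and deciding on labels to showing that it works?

I'd start with a small classifier on pretrained features, trained on blind labels of specific defects. Your main risk is learning who took the image, or how many eggs the worm holds, instead of neuron health.

1. Spend an hour on anatomy with the postdoc. Each of the two HSNs has a cell body just behind the vulva and an axon that runs ventrally (directly, or after an anterior stretch and one right-angle turn), makes synapses at the vulva and continues toward the head. Varicosities and a small branch at the vulva are normal, and gut granules autofluoresce.
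2. Tabulate genotype, age, operator, date, cohort and sterilization (larvae hatching inside may distort HSNs), and check for confounding. Reserve about 20% of the data as whole imaging sessions for testing.
3. Make consistently scaled projections of the nearer HSN, keeping the stacks for doubtful cases. Don't straighten axons, since that removes kinks. Cellpose suits cell bodies, while ilastik or a ridge filter is better for axons.
4. Use another postdoc hour to define separate labels: beading, gaps, abnormal path from soma to vulva (extra turns, 45° stretches or hooks, even if unbroken), extra branches, apparently missing cell and unscorable. Record soma size and brightness apart from the health score, since mutations such as ptl-1 deletion change them without impairing egg laying. Dim cells can look absent, so confirm losses independently of GFP. Spend six hours labeling about 500 shuffled, anonymized images across all groups, including 150 from the test sessions. Keep one hour for repeats to measure consistency and one for uncertain training cases.
5. Fit logistic regression on frozen DINOv2 or ResNet features, cross-validating by session. Use high-resolution patches so thin axons survive, and mask the eggs where possible. Compare against simple measurements such as bead count, soma-to-vulva path length and tortuosity, which are preferable if they perform equally well. Fine-tune only if both fall short.
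6. Report precision and recall per defect, split by operator and age, against the postdoc's own consistency. Hold out each genotype in turn to mimic new mutants, and check that performance collapses when the neuron is masked.
7. Use egg laying only as a cohort-level check, because neurons can malfunction while looking normal. See whether each defect ranks genotypes as egg-laying failure does. Axon path can track it in young APOE4 adults, but needs validating in your models.

For new mutants, include same-day controls and review uncertain calls plus a random 10%, since unfamiliar defects can be confidently scored as healthy.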